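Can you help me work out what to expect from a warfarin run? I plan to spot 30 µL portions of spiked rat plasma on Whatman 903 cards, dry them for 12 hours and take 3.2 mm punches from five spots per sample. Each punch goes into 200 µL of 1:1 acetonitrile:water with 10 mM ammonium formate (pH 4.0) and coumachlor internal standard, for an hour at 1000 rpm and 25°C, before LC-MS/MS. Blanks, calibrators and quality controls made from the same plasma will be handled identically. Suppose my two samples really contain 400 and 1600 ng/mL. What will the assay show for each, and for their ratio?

The assay converts each warfarin-to-coumachlor area ratio into a concentration using calibrators that have been through the same drying and extraction. What matters is therefore whether a punch of sample behaves like a punch of calibrator.

One concern is that warfarin could remain in the paper or dried protein. It binds albumin strongly, and coumachlor added in the solvent cannot report on drug that never leaves the punch. However, the binding is noncovalent, and an hour of vigorous shaking in a large excess of 50% acetonitrile should rehydrate the spot, disrupt that binding and dissolve the drug. Even a recovery of only 70% would cancel, since the calibrators would lose the same fraction. To distort the ratio, recovery would have to change appreciably between 400 and 1600 ng/mL, as it might if a small pool of sites trapped a fixed amount. That is unlikely here. These concentrations are about 1.3 and 5.2 µM, against several hundred micromolar albumin, so both samples begin in essentially the same binding state. A substantial effect would also appear as curvature in the calibration or biased quality controls.

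A second concern is that a punch samples a fixed area, so uneven spreading could change the amount of plasma it holds. With the same plasma, a fixed 30 µL spot and no hematocrit differences, there is little reason for systematic bias. Provided punches come from a consistent position, this should add only modest scatter, roughly 5–10% per punch, which averaging five spots will reduce.

The assay should return about 400 and 1600 ng/mL, each within roughly 10–15%, with a ratio close to 4, provided the calibrators bracket both values. No recovery correction or change to the extraction is needed.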